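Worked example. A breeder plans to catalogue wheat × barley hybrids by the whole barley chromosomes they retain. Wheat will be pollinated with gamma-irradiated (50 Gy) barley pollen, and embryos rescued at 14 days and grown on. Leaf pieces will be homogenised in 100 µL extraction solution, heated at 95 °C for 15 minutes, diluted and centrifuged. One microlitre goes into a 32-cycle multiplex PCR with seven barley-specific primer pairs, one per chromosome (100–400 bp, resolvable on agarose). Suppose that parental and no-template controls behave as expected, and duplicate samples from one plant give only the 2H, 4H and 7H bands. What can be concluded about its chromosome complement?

Each band tells you that one short stretch of barley DNA is present, so the question is how well that stretch represents its chromosome. With untreated pollen it would be a reasonable proxy. Here, however, 50 Gy will cause many double-strand breaks in the sperm nuclei, and misrepair can leave deleted chromosomes, barley–barley rearrangements or barley segments joined to wheat chromosomes. Acentric pieces will mostly be lost, while translocated pieces can persist. Any retained piece carrying the marker gives the same band as an intact chromosome, and a chromosome that has lost its marker gives none. At this dose, that is likely enough to undermine the catalogue.

Crude extract could also cause dropout or carry stray DNA, but short amplicons, matching duplicates and well-behaved controls make these minor concerns.

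You can conclude that the sampled leaf tissue carries the 2H, 4H and 7H marker loci, and that the other four were not detected. You cannot conclude that it has three whole barley chromosomes, or that it lacks material from the others. Record the plant as marker-positive, screen distal and proximal markers on both arms of all seven chromosomes, and confirm intactness by genomic in situ hybridisation with chromosome-identifying FISH probes.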